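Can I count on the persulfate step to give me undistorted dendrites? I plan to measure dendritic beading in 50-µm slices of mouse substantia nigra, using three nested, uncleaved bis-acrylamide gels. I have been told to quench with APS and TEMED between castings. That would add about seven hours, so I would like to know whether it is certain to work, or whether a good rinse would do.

No, it is not a guarantee, but you should do it. Quenching improves expansion fidelity in mouse brain with this kind of gel stack. The basis is what people see in routine preparation rather than a scored comparison, so I cannot give you a size for the gain. Rinsing is no chemical substitute, since the old gel's leftover vinyl groups are bound to it and can react during the next casting.

Use 0.2% APS plus 0.2% TEMED in ultrapure water, free of monomer, and keep it gently moving for 2.5 hours at 37 °C. Wash with water twice, first for 30 minutes at that temperature and then at room temperature. Do this once on the expanded first gel and once on the washed stabilizing gel.

A test is worth running if your results disappoint. In that event, divide several first gels between quenching and equally warm water at both stages, and compare the finished pieces blind. You do not need that to get started, so spend the seven hours and quench all your nigra slices.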